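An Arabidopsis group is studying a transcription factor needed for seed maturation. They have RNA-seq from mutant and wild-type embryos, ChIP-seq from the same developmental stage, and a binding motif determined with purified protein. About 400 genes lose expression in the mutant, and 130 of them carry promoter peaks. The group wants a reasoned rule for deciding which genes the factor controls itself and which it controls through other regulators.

Most people would intersect the lists and call the leftovers indirect. But a peak requires occupancy, then crosslinking, antibody capture and fragment recovery. Failure at any stage looks like an empty site.

Let p be the probability that a responsive gene's proximal motif is occupied, and s the probability that ChIP detects an occupied site. Peakless sites are either bound and missed, with probability p(1 − s), or unbound, with probability 1 − p. Ignoring false peaks:

P(bound | no peak) = p(1 − s)/(1 − ps).

Taking p = 0.75 and s = 2/3 purely for illustration, half the peakless sites are bound. Sensitivity here is unknown, so estimate it from independently established targets.

The rule follows. Scan all promoters, extending past the start site, and retain motif-bearing peakless genes as candidates. Only genes lacking both are likely indirect. Another ChIP dataset raises s, but shared obstacles prevent two negatives from excluding binding. Resolve candidates by mutating the motif or, where it contains adjacent pyrimidines, by comparing UV damage in cells and naked DNA, which bypasses crosslinking and antibodies.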